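What else does a treatment touch on the way to a readout? I've been reading about polymers that package DNA, judged by the dimming of ethidium as it is shut out. Some dim the dye with no DNA present, so a dye-only blank makes exclusion look more complete than it is.

Then there is MG132, which blocks protein disposal and ought to make an introduced protein accumulate. Long, heavy dosing can lower it instead, because its messenger RNA falls, for unknown reasons. The mechanisms differ, but each treatment shifts something that the assay takes to be constant.

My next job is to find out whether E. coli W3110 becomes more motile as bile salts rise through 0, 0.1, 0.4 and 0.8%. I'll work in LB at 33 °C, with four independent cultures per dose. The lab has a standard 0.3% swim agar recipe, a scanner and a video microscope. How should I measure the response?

With halos, my assumed constant would be the gel's resistance, as theirs were dye brightness and message supply. Yet even my lowest bile dose can soften 0.3% agar. That probably eases spreading, so I might report stimulation where there is none. I can't borrow the polymer remedy of subtracting a matched blank, because a sterile plate has no halo.

My main measurement will be speed and motile fraction, filmed in broth at each dose. Alongside it, I'll gently wash mid-log cells from each culture, stab them straight into identical bile-free plates, and read early. A difference there can't come from softened agar. If there is none, the cells may simply have recovered, and I'll rely on the films.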